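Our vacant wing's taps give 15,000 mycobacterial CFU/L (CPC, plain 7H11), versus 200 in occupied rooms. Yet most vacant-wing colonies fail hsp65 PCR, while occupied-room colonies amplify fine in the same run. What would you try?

I'd acid-fast stain the failing colonies first, because my bet is that most aren't mycobacteria. Stagnant water loses its disinfectant and can grow so many other bacteria that those surviving CPC dominate the plate, and plain 7H11 does little to stop them. Treat the 15,000 as presumptive for now. Even high mycobacterial qPCR on the water wouldn't confirm it, since stagnation can raise both groups.

Take two or three colonies of each type, stain them, and run a universal 16S PCR alongside hsp65 on the same lysates, with an occupied-room colony as the control. The results separate three possibilities:

1. Colonies that aren't acid-fast are breakthrough flora, such as Bacillus and other spore formers, Methylobacterium (often pink), sphingomonads (often yellow) or pseudomonads. Identify a few by MALDI or 16S sequencing. Next time, use selective 7H11 or add PANTA, and filter 1, 10 and 100 mL to get separated colonies, making the small volumes up with sterile water. Run plain plates alongside, since antibiotics also cost you some mycobacteria.
2. Acid-fast colonies that fail both PCRs point to inhibition or poor lysis. Try the lysate at 1:10 and 1:100, and spike a neat reaction with control DNA. If the spike fails, dilute or clean up the extract. If it amplifies, re-extract a small amount of fresh growth with heat and bead beating.
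3. Acid-fast colonies that give 16S but no hsp65 may have a primer mismatch. That is less likely, but one strain could dominate the wing. Sequence the 16S product and use rpoB for finer identification.

If background still swamps the selective plates, try NTM Elite agar, which is designed for use without decontamination. I'd do that before increasing the CPC, which would lower mycobacterial recovery further. Use the same method in both wings, on first-draw and fully flushed samples, and record chlorine and temperature at each tap. Add heterotrophic plate counts, as high ones warn of breakthrough.

Photograph the existing plates and count each colony type before picking, so you can recalculate from each sample's own confirmed fraction. That could be under a tenth, shrinking or even erasing the gap between wings. Competitors can also mask mycobacteria, though, so the wing would still merit flushing and retesting before anyone moves in.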